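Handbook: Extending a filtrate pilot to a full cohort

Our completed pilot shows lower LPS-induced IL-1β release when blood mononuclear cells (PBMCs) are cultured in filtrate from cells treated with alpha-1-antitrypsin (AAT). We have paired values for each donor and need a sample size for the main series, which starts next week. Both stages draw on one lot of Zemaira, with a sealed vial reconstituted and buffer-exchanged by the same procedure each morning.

These paired values arise when one donor's cells are split between control filtrate and filtrate from AAT-treated cells. The difference tracks how much of the protein's Cys232 is a free thiol. That makes effect sizes unsafe to transfer between preparations: Zemaira, purified with a reducing step, is thiol-rich, while thiol-poor Prolastin should do little or nothing. ATP-triggered assays rank the forms the opposite way, so a change of supply calls for thiol measurement first.

Here the pilot used the intended lot with identical handling. Its estimate applies, and the ordinary paired calculation is appropriate.

1. For each pilot donor, calculate the natural logarithm of treated divided by control IL-1β. Ratios allow for donors' different overall responses.
2. Calculate the mean, d, and standard deviation, s, of those values. Average replicate wells beforehand, because the donor is the independent unit.
3. Estimate n = 7.85 × (s/d)² for 80% power at a two-sided 5% level. Round up and add two to allow for using a t test.
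4. Repeat with a somewhat larger s and smaller effect, since pilots are imprecise. Fix recruitment with an allowance for failed isolations.
5. Treat PBMCs with 4 mg/ml AAT for 30 minutes. Omit serum, which brings its own AAT and antioxidants, and filter at 3 kDa to remove the protein.
6. Culture fresh PBMCs in the filtrate with 1 µg/ml LPS for six hours. Retain the routine untreated-cell, oxidized-AAT and cell-free AAT controls. All should be inactive, and the last checks for carryover.
7. Measure secreted IL-1β, since its mRNA is not expected to change.
8. Test the mean log ratio against zero, and report percentage suppression as 100 × (1 − exp(mean)), with its confidence interval.

Recruitment can proceed on the existing pilot.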